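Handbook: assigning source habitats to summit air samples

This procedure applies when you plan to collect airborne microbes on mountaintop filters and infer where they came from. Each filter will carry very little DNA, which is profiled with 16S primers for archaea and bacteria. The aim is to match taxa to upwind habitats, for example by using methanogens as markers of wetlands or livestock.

1. Sequence a few extraction and no-template blanks with the filters' reagent lots and primers, even when no band appears. Deep subsurface extraction blanks yield methanogens, perhaps of laboratory origin. Air samples may be vulnerable too, and a stray sequence could become a false wetland signal.

2. Include filters mounted and removed without pumping, since these might reveal archaea added by handling. Make fresh controls for each campaign, because their contents vary between projects.

3. Compare exact variants and their counts across controls and samples before deleting taxa. A published contaminant list cannot do this job, as it retains unlisted organisms from any source and increases their share.

4. Accept a variant as probably airborne when it recurs on exposed filters and is absent from laboratory and field controls. Record its origin as unresolved if blanks hold comparable amounts or suitable controls are lacking. A marsh upwind does not show that the DNA arrived by air.

5. Assign source habitats using only the accepted variants, and withhold any wetland or livestock attribution that depends on unresolved methanogens.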